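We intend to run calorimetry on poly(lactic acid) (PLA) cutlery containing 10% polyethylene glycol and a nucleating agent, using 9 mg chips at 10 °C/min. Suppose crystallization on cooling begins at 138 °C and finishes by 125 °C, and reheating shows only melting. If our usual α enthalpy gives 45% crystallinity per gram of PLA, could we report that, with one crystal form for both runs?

You are applying a pure material's rule to a formulation, which deserves thought. Warnings about copper powder degrading pesticides, for instance, overpredict losses with coarse granules, probably because surface area differs.

For PLA, the trouble arises when the glycol brings α formation below 100 °C, where the rule predicts α′. Minor α′ grown during reheating then seems to confirm the mistake, and unless the steps are assigned separately, crystallinity comes out about 30% too high.

Your crystallization would be complete above 120 °C, where both neat and nucleated PLA give α. So yes, assign α throughout. Use your usual enthalpy, 45.7 + 0.74T − 0.0011T² J/g with T in °C, and report 45% along with that calibration.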